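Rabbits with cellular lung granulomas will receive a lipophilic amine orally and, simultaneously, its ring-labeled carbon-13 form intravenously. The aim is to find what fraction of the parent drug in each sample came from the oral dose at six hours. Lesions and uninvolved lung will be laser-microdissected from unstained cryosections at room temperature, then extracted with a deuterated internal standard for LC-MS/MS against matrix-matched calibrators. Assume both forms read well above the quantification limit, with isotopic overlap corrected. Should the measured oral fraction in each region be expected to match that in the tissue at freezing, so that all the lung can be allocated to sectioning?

The carbon-13 label distinguishes the intravenous dose, but does it change anything else about the molecule? Ring carbons do not exchange during handling, and their extra mass has a negligible effect on basicity, lipophilicity or binding. The two forms should therefore behave alike, and a step can distort the oral fraction only by distinguishing them or by mixing or selectively sampling pools of different composition.

Freezing and sectioning rupture membranes, and warming to room temperature can release an amine that was trapped in acidic lysosomes. That would compromise a subcellular map. Could it also mix drug between lesion and uninvolved lung, whose oral fractions may differ? A thin section dries quickly, and a lipophilic amine binds strongly to nearby lipid and protein, so movement should be short compared with the regions being dissected. Because the sections are unstained, there are no staining baths or alcohol rinses to carry drug across the slide.

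The slide membrane and collection tube may adsorb drug, while exposure to air and residual enzyme activity may remove a little more. The laser also heats and can degrade material along the cut. These losses could lower an absolute concentration, but they take both forms in proportion. Reversion of a labile metabolite to parent could be an exception, since oral dosing may generate more metabolite, but nothing described points to such a compound, and rapid drying limits the opportunity.

Might extraction favor one dose? Both were given together and have had six hours to enter the same cellular compartments, and the solvent cannot tell the route by which a molecule arrived. Even incomplete recovery should preserve their ratio.

The deuterated standard may elute slightly apart from the analytes and experience different ion suppression. However, the two drug forms coelute, and their shared internal standard cancels from the fraction. Adequate signal and overlap correction are already given.

The measured oral fraction in each region should therefore match that at freezing, within analytical error, and you can allocate all the lung to sectioning.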